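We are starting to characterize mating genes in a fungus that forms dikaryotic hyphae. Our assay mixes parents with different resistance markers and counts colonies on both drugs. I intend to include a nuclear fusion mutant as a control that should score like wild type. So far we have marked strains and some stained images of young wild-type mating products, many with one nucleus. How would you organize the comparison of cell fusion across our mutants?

Those single nuclei in young products deserve attention, because they may mean that karyogamy happens early. If so, your control could fuse normally and still give few colonies. Selection reports fusion multiplied by subsequent growth, and a species' ability to make dikaryotic hyphae does not ensure that products with blocked karyogamy will grow.

Begin by identifying those nuclei. Give each parent its own nuclear color and score early products for both colors within one nucleus. Your stain cannot distinguish this from a monokaryon produced by unisexual growth.

If karyogamy is early, budget for fewer colonies. In Cryptococcus deneoformans, the penalty for losing KAR5 is around three- to fourfold, even when the other parent is normal. Include platings with three to four times more cells, and settle the amount with a preliminary dilution series.

For every gene, set up the wild-type cross, a cross with one mutant parent and a cross with two in the same batch. Plate each with and without drugs. After correcting for dilution, divide the double-resistant count by the total count. Relative recovery, R, is that frequency divided by the wild-type frequency.

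Above all, score fusion in a way that needs no growth. Mix a fluorescent parent with an unlabeled one, and after 24 hours inspect roughly 100 pairs joined by conjugation tubes. Relative fusion, F, is the proportion with both cells labeled, divided by the wild-type proportion.

Then sort your mutants. Low F identifies a real fusion defect. Low R with normal F suggests that products are lost later, with R/F giving approximate relative outgrowth as long as pairs form equally often. Support that inference by looking for a buildup of unfused nuclei and following single products over time.

Evidence for the timing rule is limited to two species, and karyogamy proteins may have other functions, so your own measurements should set the final expectations.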